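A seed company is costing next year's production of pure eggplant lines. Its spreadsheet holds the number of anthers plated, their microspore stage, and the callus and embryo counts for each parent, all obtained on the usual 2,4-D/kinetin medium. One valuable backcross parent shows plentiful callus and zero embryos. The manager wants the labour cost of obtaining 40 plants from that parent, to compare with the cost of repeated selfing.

Plating N anthers gives about N × y × s plants, where y is normal embryos per anther and s is the fraction acclimatised, somewhat under half. Hence N = 40/(y × s).

However, y depends on both genotype and medium. When the medium drives callus, y stays near zero however many anthers are plated. Half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside can give such parents direct embryos within a month. Evidence is limited, so measure y on both media, using three replicates of 15 anthers each. Calculate N from the better yield, then multiply by labour cost per anther.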